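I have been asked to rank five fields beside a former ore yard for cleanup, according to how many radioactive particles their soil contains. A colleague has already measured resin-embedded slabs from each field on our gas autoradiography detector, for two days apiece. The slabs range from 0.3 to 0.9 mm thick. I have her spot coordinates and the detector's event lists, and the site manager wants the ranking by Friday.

If I simply total her spots, I could end up ranking the fields by bubbles in the resin. Above roughly 100 µm thickness, air pockets can mimic weak particles, and neither spectra nor repositioning will reliably expose them.

So I will first plot every spot's counts in 25 equal time bins, keeping the opening hours. A rise over hours followed by a plateau suggests air, and a decline suggests dust or electronics. I will rank on steady spots only, then see whether including those with too few counts to classify changes the order.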